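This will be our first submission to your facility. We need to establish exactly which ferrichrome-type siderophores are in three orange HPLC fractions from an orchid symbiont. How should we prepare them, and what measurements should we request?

Request LC with UV-visible detection and high-resolution MS on all three fractions, plus MS/MS of the iron-free ligands, which give more interpretable fragments than the iron complexes. Exact names will generally also need matching standards or NMR, because several ferrichromes are isomers.

Remove the HPLC solvent promptly without strong heating, and desalt on C18 if you used phosphate or TFA. Keep half of each fraction frozen, and divide the rest into untreated and iron-free portions. About 10 to 50 micrograms per portion is usually ample. To remove iron, stir the aqueous sample overnight with excess methanolic 8-hydroxyquinoline, then wash with chloroform until the washes are colorless. Dry the aqueous layer and send both portions in polypropylene tubes, with a process blank, chromatograms and culture details. Use ultrapure water and avoid steel needles, since the ligands readily recapture iron.

Ask for positive electrospray, a shallow C18 water/acetonitrile gradient with 0.1% formic acid, detection at 220 and 435 nm, and several collision energies. The protonated ligand and iron complex appear at m/z 688.3 and 741.2 for ferrichrome, 718.3 and 771.2 for ferricrocin, 748.3 and 801.3 for ferrichrysin, and 958.5 and 1011.4 for both ferrirubin and ferrirhodin.

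That last pair can be distinguished by fragmenting the iron-free ligands. Strong loss of hydroxyornithine (130.074 Da) indicates ferrirubin, with trans acyl groups. A sparse spectrum dominated by successive acyl losses (112.052 Da) indicates ferrirhodin, the cis isomer. Request fragment resolving power near 100,000, since the cis form shows a minor loss of acyl plus water (130.063 Da). Confirm each assignment by co-injection, checking beforehand whether you must supply the standards.

If no standard matches, request 1D and 2D NMR on roughly 1 mg of the free ligand or gallium complex, since ferric iron broadens the signals. Marfey's analysis after reductive hydrolysis with hydriodic acid will establish the amino acid configurations.

Have the search extend beyond ferrichromes, too. Other ferric hydroxamates are also orange, and orchid-associated Ceratobasidium and Rhizoctonia strains can make the linear siderophore basidiochrome.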